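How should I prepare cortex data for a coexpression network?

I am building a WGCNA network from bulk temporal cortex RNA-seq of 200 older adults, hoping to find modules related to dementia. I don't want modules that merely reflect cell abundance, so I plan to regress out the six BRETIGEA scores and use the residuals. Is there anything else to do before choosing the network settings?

Regress out five by default, omitting oligodendrocyte progenitors (OPCs). Their markers barely correlate in aged cortex (about 0.1, versus 0.4–0.8 for other types), so that score depends heavily on which genes you pick.

Verify this before making residuals. Find the median pairwise Pearson correlation of each type's top 100 markers. Then score 100 random subsets, each containing 50 of the top 500 (OPCs: 25 of 250), and correlate those scores. Omit types whose markers and repeated scores both disagree. The effect on modules is unknown, so compare networks built both ways.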